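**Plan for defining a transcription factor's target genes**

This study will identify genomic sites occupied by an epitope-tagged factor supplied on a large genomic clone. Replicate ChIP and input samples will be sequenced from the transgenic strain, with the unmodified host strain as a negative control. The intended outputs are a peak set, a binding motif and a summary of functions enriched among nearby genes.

The primary peak set will omit the clone's entire interval of origin unless individual sites are independently supported. Added copies raise coverage there and may generate calls that survive both controls. Replication cannot screen these out, because all transgenic samples share the extra DNA.

After mapping the clone's boundaries, we will compare its peak count with equal-length flanks and with the count expected from its share of the mappable genome. We will hold back all its peaks and learn the motif from the others. A strong match near a distinct summit will justify restoration only if random, equally sized windows in the interval rarely match. The factor's own gene will face the same standard.

Functional analysis will begin once we have checked that the pile-up, if any, is gone and that omitted peaks are depleted of motifs. We will list the boundaries and the fate of each peak. Because the rule has limited empirical backing and can cost real sites, we may simply flag an interval whose original density and motif frequency are typical.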